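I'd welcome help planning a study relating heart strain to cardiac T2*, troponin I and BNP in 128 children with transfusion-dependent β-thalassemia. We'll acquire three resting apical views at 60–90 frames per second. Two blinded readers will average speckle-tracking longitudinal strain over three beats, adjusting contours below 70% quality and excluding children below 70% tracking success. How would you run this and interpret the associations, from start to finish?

Run it as planned, with echocardiography, MRI and blood sampling close together at a consistent point in the transfusion cycle. Average the readers' global longitudinal strain, report their agreement and any exclusions, then calculate Spearman correlations and regressions adjusted for age, sex and haemoglobin.

Poor images could distort strain, but children usually image well, and your frame rate, contour correction and tracking cutoff leave little room for that. Blinded reading means residual error should mostly weaken correlations slightly.

Using absolute strain, expect lower values with shorter T2* and higher troponin I and BNP. That pattern would link impaired contraction with iron loading, injury and wall stress at the time of measurement.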